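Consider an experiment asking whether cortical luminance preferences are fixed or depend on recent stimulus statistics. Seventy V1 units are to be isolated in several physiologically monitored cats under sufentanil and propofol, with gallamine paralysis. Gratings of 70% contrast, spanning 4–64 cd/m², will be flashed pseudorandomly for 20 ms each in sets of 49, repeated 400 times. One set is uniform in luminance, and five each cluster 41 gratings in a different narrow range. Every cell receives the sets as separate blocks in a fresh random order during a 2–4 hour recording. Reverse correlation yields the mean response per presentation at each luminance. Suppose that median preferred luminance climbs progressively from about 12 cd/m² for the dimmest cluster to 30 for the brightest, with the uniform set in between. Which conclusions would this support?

The blocks differ in recording time as well as luminance distribution, so responsiveness could drift between them. However, a gain change scales a tuning curve without moving its peak. Even drift in tuning would have to align with cluster luminance across 70 independently randomised orders to produce this progression, which is implausible.

Presentation counts also differ, but taking the mean response per presentation removes the advantage of frequent luminances. Rare gratings still appear 400 times, and overlapping responses to pseudorandom neighbours mainly add a baseline, leaving the peak in place.

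Mean luminance does not cancel, because it changes with the cluster. Retinal light adaptation could therefore contribute substantially, as could pupil changes if the pupils were not fixed as is customary. This limits where the effect can be located, but mean luminance is itself one of the statistics being tested.

The results would support the conclusion that V1 luminance preferences in anaesthetised cats depend on recent stimulation, shifting towards the prevailing luminances by about 2.5-fold within a 16-fold stimulus range. They would not establish that the adjustment originates in cortex, that it tracks anything beyond the mean, how quickly it develops, or that it improves discrimination.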